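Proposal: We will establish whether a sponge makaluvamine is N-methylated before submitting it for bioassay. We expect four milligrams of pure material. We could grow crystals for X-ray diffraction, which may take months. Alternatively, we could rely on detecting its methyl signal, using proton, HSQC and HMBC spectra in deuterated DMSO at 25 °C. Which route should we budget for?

Review: Resting an assignment on a methyl signal made me ask whether the measurement could create it. Methods that make a sample react can invent features, as when polymerases copying DNA repair fragments produce false ends, probably by priming internally. With these alkaloids, collisions at 40 eV can release •CH₃ and CH₄ from methyl-free molecules, apparently by rearranging the core. That is why MS/MS assignments need formulas and CH₂-shifted fragments, or reference spectra.

But that route requires enough energy to reorganize bonds. You would be observing intact molecules at room temperature with radiofrequency pulses, which supply nothing of the kind. A methyl group seen this way belongs to the compound.

Take the second route. Identify the three-proton singlet and its attached carbon, and locate it from HMBC correlations to the carbons flanking the nitrogen, in the ordinary way.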